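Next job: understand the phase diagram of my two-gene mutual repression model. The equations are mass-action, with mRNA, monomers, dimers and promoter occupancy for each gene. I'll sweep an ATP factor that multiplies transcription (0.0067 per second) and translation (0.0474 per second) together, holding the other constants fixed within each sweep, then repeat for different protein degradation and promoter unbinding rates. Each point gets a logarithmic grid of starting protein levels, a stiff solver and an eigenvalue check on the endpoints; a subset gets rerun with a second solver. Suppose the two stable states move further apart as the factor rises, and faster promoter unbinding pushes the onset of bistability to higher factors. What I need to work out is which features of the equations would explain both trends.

The explanation emerges from following protein from synthesis to promoter. With ATP factor a, steady mRNA is proportional to a times the free promoter fraction, and translation contributes another a. Balancing synthesis against decay gives an unrepressed monomer level P = a²(0.0067)(0.0474)/(δm δp) per gene copy, where δm and δp are the mRNA and protein decay rates.

Monomers then enter dimers, and dimers occupy promoters. If only monomers decay, these reversible fluxes cancel at steady state. Free dimer equals p²/Kd, and the opposing promoter is free with probability 1/(1 + p²/K²), where K² = Kd koff/kon. If dimers also decay, that extra sink weakens the effective cooperativity and delays onset, changing the exponents below but ordinarily preserving both trends.

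ATP could also affect degradation in a cell. However, degradation would have to rise as fast as a² to cancel the synthesis effect, and here it is fixed within each sweep by definition. That choice limits biological extrapolation without undermining an explanation of these equations.

For symmetric genes with one dimer site each, scaling monomers by K gives x = β/(1 + y²) and y = β/(1 + x²), with β = P/K. The symmetric state loses stability at β = 2. Beyond it, the stable states satisfy x + y = β and xy = 1, so their monomer separation is √(P² − 4K²).

Both trends therefore follow from synthesis strength relative to the repression threshold, with dimerisation supplying the necessary nonlinearity. Raising a increases P quadratically, lifting the winning protein and further repressing the loser. Faster unbinding raises K, so more synthesis is needed to reach P = 2K. With monomer-only decay, the onset factor scales as the fourth root of koff and the square root of δp, and the sweeps should collapse onto one curve when p/K is plotted against β.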